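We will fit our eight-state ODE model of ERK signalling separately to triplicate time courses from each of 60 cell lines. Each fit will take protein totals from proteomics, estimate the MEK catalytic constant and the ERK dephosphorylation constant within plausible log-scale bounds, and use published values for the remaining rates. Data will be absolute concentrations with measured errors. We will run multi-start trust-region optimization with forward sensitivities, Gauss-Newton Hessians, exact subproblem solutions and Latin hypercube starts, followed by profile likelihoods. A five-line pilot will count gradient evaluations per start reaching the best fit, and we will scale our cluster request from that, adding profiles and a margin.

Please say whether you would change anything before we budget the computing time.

The optimizer suits this problem. Forward sensitivities and exact subproblem solutions become expensive with many parameters, but two unknowns and eight states give only 24 equations per condition and a two-by-two subproblem. Latin hypercube starts should cover that plane easily.

My main question concerns the Gauss-Newton Hessian, which approximates curvature well when the model can get close to the data. Published rates are unlikely to suit all 60 lines equally, so some fits risk large residuals and slower convergence. However, the gradient remains accurate and the trust region rejects poor steps, so I would expect this to cost only some extra iterations. The two estimates could also absorb errors in the fixed rates or protein totals, which makes them conditional on those inputs but hardly affects the budget.

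Opposing kinase and phosphatase constants can be difficult to separate, particularly with arbitrary signal units or steady-state measurements. Here, absolute concentrations remove the unknown scale, proteomics fixes the enzyme amounts, and time courses should constrain speed as well as balance. If a weakly responding line determines only the ratio, the planned profiles will show it. They should be cheap, too, since each profile point reoptimizes just one parameter.

Gradient counts are a fair measure of cost when evaluations take roughly equal time. Differences in protein abundance could make some lines stiffer than the five in the pilot, but with the same small model throughout, I doubt this would exhaust an ordinary margin. Unsuccessful starts are also covered, since evaluations spent per start reaching the best fit measures the full price of a success.

I would change nothing. Run the five-line pilot and scale the request from it, with profiles and the margin added as proposed.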